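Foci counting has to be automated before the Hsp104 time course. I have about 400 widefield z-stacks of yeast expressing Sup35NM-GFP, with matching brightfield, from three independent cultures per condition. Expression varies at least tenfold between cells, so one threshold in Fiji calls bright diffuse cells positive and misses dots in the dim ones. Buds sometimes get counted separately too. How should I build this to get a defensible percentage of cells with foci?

Segment cells first, then score spots against each cell's own diffuse fluorescence.

1. Run Cellpose on brightfield, merging buds with mothers by a fixed neck and size rule. Exclude dead, edge and saturated cells.
2. Subtract camera background and detect spots in 3D with a Laplacian of Gaussian filter, starting near 0.4 µm diameter.
3. Require peaks to exceed both local noise and the cell median, initially by five standard deviations and 1.5-fold respectively.
4. Tune on about 200 blindly scored cells, including [pin-] diffuse controls, validate on fresh images, then freeze the settings.
5. Calculate percent positive per culture, aiming for 200 cells or more each, and use n = 3 for statistics.

Also compare conditions within brightness bins, because expression affects both detection and real aggregation.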